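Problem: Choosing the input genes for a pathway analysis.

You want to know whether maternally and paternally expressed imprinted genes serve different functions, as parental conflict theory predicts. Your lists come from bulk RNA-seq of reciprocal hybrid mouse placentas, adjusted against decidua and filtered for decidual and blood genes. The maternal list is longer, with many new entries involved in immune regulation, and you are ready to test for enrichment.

Withhold the new maternal entries until their bias is confirmed in cultured trophoblast or cells with a verified fetal genotype. Maternal cells lining the invasion zone travel with the placenta but barely register in whole decidua. Their genes can therefore survive adjustment and filtering, and your enrichment could simply describe those cells.

Run the test on validated maternal genes and the paternal set. Look up the withheld genes in spatial single-cell data, remembering that expression in trophoblast does not establish which allele it uses. List them separately as unresolved, however strong their bias.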